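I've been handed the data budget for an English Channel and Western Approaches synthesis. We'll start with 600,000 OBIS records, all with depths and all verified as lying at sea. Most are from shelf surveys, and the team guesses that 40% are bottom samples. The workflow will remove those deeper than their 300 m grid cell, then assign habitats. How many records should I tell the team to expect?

Points on land won't cost us anything, since those have been screened out. The forecast really depends on how much of the collection is piled against the cutoff. Values in such a pile are accepted or rejected by their errors, and when they share an error they go together.

Our pile consists of bottom samples. It is tempting to say that half of the 40% will err downward, giving a 20% loss. But the 40% is a guess, the errors needn't be symmetric, and one station can carry dozens of species out with it. These are probable contributors, though untested, and I can't calculate the loss from them. Promising 480,000 records could leave us badly short, especially for the seabed.

What is known is that this filter can discard about half of such records, largely on the shelf, and that as little as 5% of the remainder may be benthic. My provisional figure is therefore 300,000, with perhaps 15,000 benthic. Other labs' results are mixed, so I'll run a random sample before anyone relies on it.

I'll also split the budget into two lines. Excluding records listed below 500 m but placed on the shallow side of that contour should cost roughly 0.3%, or a couple of thousand. The pixel comparison gets its own count, with a tolerance based on depth accuracy. Its failures will be flagged and withheld from habitat assignment, but will remain available for coverage and richness.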